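A sample that has not been stabilised can keep changing until the moment it is analysed. During weeks of crystallisation in wet ethanol, for instance, a normally durable trifluoromethyl group can occasionally become a carboxylic acid. A chemist who fits the original formula to the X-ray data gets an awkward model of a compound that is no longer there. Whenever a long wait precedes a poor signal, it pays to search for a product.

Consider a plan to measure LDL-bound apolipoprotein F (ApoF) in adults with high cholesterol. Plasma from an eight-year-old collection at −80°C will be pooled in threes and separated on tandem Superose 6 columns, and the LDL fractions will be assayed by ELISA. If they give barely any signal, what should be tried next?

The freezer corresponds to the crystallisation vial, and assaying only LDL corresponds to insisting on the original formula. The change here is dissociation: ApoF slowly leaves LDL in frozen plasma, so particles that once carried it look bare.

Unlike the chemist, who must grow new crystals to study the parent, the analyst can work backwards. Released ApoF happens to form its own peak near 96 kDa, and the 470 kDa HDL-associated pool appears to stay intact.

Locate the 96 kDa region with size standards, and assay all fractions from ahead of LDL to beyond albumin. Set peak boundaries at the valleys, and sum concentration times volume within each. Add the 96 kDa amount to the LDL amount, excluding the 470 kDa peak. Divide by the plasma volume loaded, and report the value as a reconstruction.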